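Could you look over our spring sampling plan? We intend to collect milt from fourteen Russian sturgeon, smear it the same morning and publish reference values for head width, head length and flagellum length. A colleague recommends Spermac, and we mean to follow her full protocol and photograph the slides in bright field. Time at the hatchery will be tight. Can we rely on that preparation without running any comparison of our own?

A dimension read from a smear reflects both the cell and whatever fixing, staining and drying have done to it, and it includes only what you can see. In fresh Russian sturgeon milt, Diff-Quik at standard timing or a minute per solution enlarges heads, as does two minutes of eosin on unfixed cells. Cutting the exposure to five seconds avoids visible swelling but leaves flagella too faint to measure.

Your colleague has chosen well. You can rely on Spermac for clear, measurable heads and flagella in this material, so there is no need to shop around among stains. Its fixation may shrink cells a little, however, and for reference values that justifies one small comparison.

1. Give every smear 5 minutes in the fixative supplied with the kit.
2. Dry the slides in air for 15 minutes at 37 °C.
3. Pass them through A, B and C for 1 minute apiece, with a tap-water wash after each bath.
4. Air-dry them before taking photographs.
5. From one male, also mount some of the same milt unstained and unactivated, and photograph it in phase contrast while it is fresh. If your lab has a usual stain, prepare a third portion with that.
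6. Back at your desk, code the images and measure roughly 30 heads and flagella per preparation.
7. Take the unstained cells as your baseline. Smaller stained heads point to shrinkage, bigger ones to swelling, and shorter flagella to tips that are broken or invisible. Drying and phase halos can account for minor differences.

However busy the morning becomes, keep the drying step and all the washes. The good result belongs to the complete procedure, and you cannot assume that the dyes alone will deliver it.

Go ahead with Spermac for all fourteen males, and publish the unstained comparison beside your values.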